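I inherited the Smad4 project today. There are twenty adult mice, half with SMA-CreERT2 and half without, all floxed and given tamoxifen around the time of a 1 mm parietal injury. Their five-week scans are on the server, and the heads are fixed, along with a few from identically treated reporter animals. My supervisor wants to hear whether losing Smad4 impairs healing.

A quick bone-volume plot could have me reporting "no effect" when the targeted cells are actually failing. Well over half the repair bone grows on the dural face, where this Cre hardly works, and the scan lumps it in with everything else.

So I need sections through each defect's middle, with separate new-bone tracings for the outer face, leading edge and dural face. I'll read the reporters first, commit to the labeled sites as my primary comparisons, and then test genotype at each using per-mouse means. The totals can come second.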